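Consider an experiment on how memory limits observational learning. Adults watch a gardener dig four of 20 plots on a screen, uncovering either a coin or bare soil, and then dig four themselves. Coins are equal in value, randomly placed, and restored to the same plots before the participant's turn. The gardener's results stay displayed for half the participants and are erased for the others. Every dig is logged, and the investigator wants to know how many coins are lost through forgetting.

Subtracting group means will not answer this question. Erasing the display can lead a minority to repeat all the gardener's digs, bare plots included, despite practice and good comprehension scores. These people have retained every location, yet their errors average out to something resembling forgetting. The essential task is therefore to classify individuals.

Begin by giving both groups the same spread of demonstrations, from zero coins to four. For each person, count omitted coin plots (M) and repeated bare plots (F) separately. Plot both rates and look for a distinct cluster.

Next, flag rounds that match all four demonstrated plots, excluding four-coin demonstrations, where copying is optimal. Also flag rounds that avoid all four, excluding zero-coin demonstrations. Call someone a habitual copier or avoider if that pattern occupies at least half their eligible rounds. Compare prevalence between groups, check the cutoff against the distribution, and try other cutoffs.

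Then check whether luck could explain the matches. With N plots, k digs and h demonstrated coins, someone who remembers only the coins and guesses the rest matches with probability 1/C(N−h, k−h), where C counts combinations. With two coins shown here, that is 1/153. Plot errors against demonstration quality as well. Copying causes most errors after poor demonstrations and none after perfect ones, whereas forgetting coins causes omissions even after perfect ones.

Finally, calculate expected coins lost as (1−p)M + pF, where p is the chance that an undemonstrated plot pays. Report the group difference for everyone, and then without habitual copiers. A gap that mostly disappears points to that subgroup. This breakdown is descriptive, because erasure itself influences who copies.

Copiers may be saving effort, treating the game as a recall test, or remembering places without outcomes. To distinguish these possibilities, test location and outcome recall separately and ask what they intended.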